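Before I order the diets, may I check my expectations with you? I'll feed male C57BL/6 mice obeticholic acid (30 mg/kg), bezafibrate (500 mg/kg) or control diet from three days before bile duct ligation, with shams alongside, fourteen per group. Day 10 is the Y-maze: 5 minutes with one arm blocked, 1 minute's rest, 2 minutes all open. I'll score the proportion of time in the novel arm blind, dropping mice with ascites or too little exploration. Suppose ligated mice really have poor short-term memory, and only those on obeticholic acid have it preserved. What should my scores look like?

Your shams should clearly favour the novel arm, the ligated mice on control diet should sit near chance, and the obeticholic acid group should look much like the shams. The bezafibrate group should resemble the untreated ligated mice. With three arms, and centre time left out, chance is about 33%. As a rough guide, I'd expect 45 to 55% where memory is intact and 30 to 40% where it is poor.

That follows because a mouse that remembers the two familiar arms tends to choose the one it hasn't seen. After only a minute's rest, healthy mice should manage this easily, and a two-minute test catches the preference before the new arm becomes familiar. A mouse that has forgotten has little reason to favour any arm.

I did wonder about activity, since ligated mice are unwell by day 10 and either drug might change how much they move. But you're scoring how they divide their time. A slow mouse that remembers can still spend half of it in the novel arm, while a lively mouse that has forgotten just visits all three more often. For fatigue to create your pattern, mice would have to move so little that they hardly sampled the maze or stayed in the start arm. Those are the animals your exploration rule removes, and dropping mice with ascites takes out others likely to struggle physically. So I wouldn't expect the remaining differences in activity to change the ranking.

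Individual scores will overlap in such a short test, so look for the pattern in the group means. The key comparison is obeticholic acid against control diet within the ligated mice, with each group's distance from chance as supporting evidence and the numbers excluded reported alongside. I'd go ahead and order the diets.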